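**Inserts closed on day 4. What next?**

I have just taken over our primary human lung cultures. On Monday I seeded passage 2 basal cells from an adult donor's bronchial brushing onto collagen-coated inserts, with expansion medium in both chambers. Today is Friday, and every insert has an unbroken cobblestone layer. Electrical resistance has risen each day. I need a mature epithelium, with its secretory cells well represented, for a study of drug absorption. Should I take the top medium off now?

**Best answer**

Air-lift them now, as you would normally do at confluence.

1. Inspect each membrane right to its edge, and give any insert with gaps another day or two.
2. Aspirate the apical medium without touching the cells.
3. Replace the basal medium with your airway differentiation medium, and renew it every two to three days.
4. Check that the surface stays free of pooled medium. Some early seepage is common, but persistent flooding suggests an incomplete barrier.
5. Once mucus appears, rinse the surface with warm buffered saline about weekly.
6. Allow three to four weeks, then confirm beating cilia, MUC5AC-positive goblet cells, and stable resistance before dosing.

There is a lung culture in which lifting this early costs you secretory cells. When primary fetal human alveolar cells grow in small-molecule medium, a sheet of type I-like cells closes first, and HTII-280+ type II cells accumulate on it afterward. They accumulate better under liquid, so lifting at confluence leaves fewer of them. Those cultures are best kept submerged for 7–14 days to build the population, then given 7–14 days in air to mature their junctions and surfactant production. Even for those cells, the timing rests on limited evidence and needs checking by staining each lot over time.

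Your cells came from an adult bronchial brushing, and that settles the question. They are conducting airway basal cells, and a standard airway culture has no alveolar type II population waiting to build up. The secretory and ciliated cells you want develop from basal cells mainly during the weeks after the lift. Keeping them submerged would postpone that process, and prolonged submersion tends to suppress the formation of ciliated cells.

For your culture, a closed layer with rising resistance is the right signal, so you can go ahead today.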